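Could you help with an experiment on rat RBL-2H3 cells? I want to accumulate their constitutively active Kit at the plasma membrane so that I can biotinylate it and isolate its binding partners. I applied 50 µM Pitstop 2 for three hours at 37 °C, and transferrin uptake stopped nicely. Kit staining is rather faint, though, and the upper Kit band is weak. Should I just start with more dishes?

Faint staining and a weak upper band can arise when Kit, shut out of clathrin pits, enters by a filipin-sensitive route and is destroyed. Transferrin uptake cannot reveal that detour, and extra dishes will not close it. Add 1 µg/mL filipin together with your 50 µM Pitstop 2 for the full three hours. Because experience varies among labs, pilot this beside vehicle and both single drugs. Proceed to biotinylation only if Kit stains at the membrane and its mature band (about 160 kDa), divided by your loading control, stays near the vehicle level.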